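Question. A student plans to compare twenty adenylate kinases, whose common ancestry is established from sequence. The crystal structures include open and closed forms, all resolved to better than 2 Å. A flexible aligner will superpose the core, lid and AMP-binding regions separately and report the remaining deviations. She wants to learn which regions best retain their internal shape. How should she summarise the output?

Model answer. These deviations are measured after parts have been moved independently, which removes information about how the parts sit together. That is damaging when the task is to tell relatives from strangers: unrelated proteins also have similar fragments, and their RMSDs fall towards those of true homologs.

Here, however, kinship is already known from sequence, and there are no decoys to reject. The question concerns local similarity among relatives, for which bent superpositions are well suited. The information removed is chiefly whether each enzyme was crystallised open or closed, which would otherwise swamp the differences she wants.

She should use the flexible output directly. For positions matched across the set, she can plot median Cα deviation along the sequence, then tabulate each region's median RMSD, spread and length. Consistently small deviations identify the best-preserved local structure.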